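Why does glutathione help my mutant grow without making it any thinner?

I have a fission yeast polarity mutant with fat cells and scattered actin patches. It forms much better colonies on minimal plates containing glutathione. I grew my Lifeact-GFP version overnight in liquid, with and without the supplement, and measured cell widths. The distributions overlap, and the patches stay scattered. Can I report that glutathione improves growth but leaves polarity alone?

Not yet. Lifeact alters actin dynamics and can partly correct mutant shape, even while patches stay scattered. Both your groups may have started partly rescued. The evidence is qualitative and comes from one mutant, so test yours.

First confirm that growth improves in overnight liquid culture. Then stain wild type and mutant with calcofluor, each with and without Lifeact and glutathione. Score width at the septum, septum curvature, septum number and staining intensity separately.

For each biological replicate, calculate rescue as untreated minus treated width. Masking is untagged rescue minus tagged rescue; report its mean and confidence interval. If Lifeact shifts the baseline or response, use untagged cells and examine actin with phalloidin.

Breakdown can also hide an effect. Delete a glutathione-degrading enzyme, measure growth across twofold dilutions, and reimage at an effective dose, including untreated double mutants. A higher dose requirement suggests nutrition, stronger rescue suggests intact glutathione, and no change is ambiguous. If intact glutathione acts inside cells, its breakdown products should rescue poorly and importer deletion should abolish rescue.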